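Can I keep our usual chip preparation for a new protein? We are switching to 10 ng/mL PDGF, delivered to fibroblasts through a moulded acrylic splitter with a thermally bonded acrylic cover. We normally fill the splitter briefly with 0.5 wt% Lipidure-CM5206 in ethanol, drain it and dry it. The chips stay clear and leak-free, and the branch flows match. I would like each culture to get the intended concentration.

**Best answer:** Yes, carry on as usual. The case to watch for is PDMS, which can remain about as sticky as ever when this polymer is put down from ethanol. For that material you would switch to 1:9 ethanol/chloroform, whose swelling action probably fixes the polymer in place. Your splitter and cover are both acrylic, so that reasoning does not apply, and chloroform would ruin them. Keep the ethanol exposure short, dry well and rinse with buffer. As with any new protein, compare inlet and outlet PDGF at your working dose.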